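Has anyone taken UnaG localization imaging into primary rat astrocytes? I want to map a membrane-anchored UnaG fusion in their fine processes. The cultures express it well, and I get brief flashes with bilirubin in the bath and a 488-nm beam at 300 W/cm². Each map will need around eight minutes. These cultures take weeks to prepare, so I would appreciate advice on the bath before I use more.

Best answer: UnaG's flashes end when its bilirubin is photo-oxidized, so scavenging oxygen lengthens them roughly fivefold and boosts their photon yield without abolishing blinking. An aerated bath wastes signal and invites light damage. Use colorless high-glucose DMEM with 75 mM HEPES (pH 8) and 2% w/v glucose, adding 0.3–1 µM bilirubin, 560 µg/mL glucose oxidase and 400 µg/mL catalase at the last moment. This protects Cos7 cells enough to survive for hours after such exposures, but astrocytes need their own validation. Watch organelle movement and viability for several hours in illuminated and unilluminated spare cells.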